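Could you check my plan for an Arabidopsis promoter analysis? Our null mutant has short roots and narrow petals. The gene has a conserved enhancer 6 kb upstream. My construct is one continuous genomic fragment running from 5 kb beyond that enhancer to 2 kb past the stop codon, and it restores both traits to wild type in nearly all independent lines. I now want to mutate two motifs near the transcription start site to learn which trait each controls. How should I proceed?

Build the mutations in the construct you have.

This kind of experiment can mislead when a distant enhancer has been trimmed close to its conserved core and fused to a promoter. Such a construct may barely support rescue, so losing one motif abolishes a process that would have survived with more native flanking DNA. Your fragment keeps kilobases of native sequence on both sides of the enhancer, at its normal distance from the promoter, and it restores both traits. There is no reason to add a comparison of enhancer lengths.

1. Make each single mutation and the double mutation. Use base substitutions to preserve spacing, check that you have created no obvious new binding site, and sequence the finished plasmids.

2. Transform the null mutant with these three constructs, the intact construct and the empty vector, using the same backbone throughout.

3. Collect independent transformants for each, since insertion site and copy number affect expression. Choose them by the selectable marker, without regard to their appearance.

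4. Grow their transgenic progeny alongside wild type. Measure root length at a fixed age and petal width at a fixed floral stage, with the labels concealed.

5. Report the measurements and the fraction of lines rescued for each trait separately. Treat the independent line as the replicate, and compare each mutated construct with the intact one.

Then read the results in the usual way. If a mutation removes root rescue and leaves petal rescue, the construct needs that motif for root growth. If it removes both, the construct needs it for both. A defect seen only in the double mutant suggests overlapping functions. These conclusions describe the transgene, so edit the endogenous motif if you later want to claim that the native gene absolutely requires it.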